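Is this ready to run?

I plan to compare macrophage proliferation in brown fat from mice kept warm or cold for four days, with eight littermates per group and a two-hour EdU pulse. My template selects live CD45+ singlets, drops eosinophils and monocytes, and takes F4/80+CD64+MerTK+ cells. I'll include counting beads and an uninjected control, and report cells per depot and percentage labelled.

Best answer. Whenever a familiar marker is used in an altered tissue, I ask what else might carry it, since those cells would be scored under the wrong name. Listeria typing has that trouble when strains of different serotypes give identical PCR bands.

For this to mislead, the other cells have to get through your gate. With F4/80 alone they would. Cold brown fat gains F4/80+ monocyte-derived dendritic cells, and dendritic cells probably supply most of the proliferation signal, making macrophages seem to divide more than they do.

Your template, though, also requires CD64 and MerTK together, the conventional way to distinguish macrophages from dendritic cells. You will know what the cells are before scoring their EdU. Run it as written, and read increased labelling as increased macrophage proliferation.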